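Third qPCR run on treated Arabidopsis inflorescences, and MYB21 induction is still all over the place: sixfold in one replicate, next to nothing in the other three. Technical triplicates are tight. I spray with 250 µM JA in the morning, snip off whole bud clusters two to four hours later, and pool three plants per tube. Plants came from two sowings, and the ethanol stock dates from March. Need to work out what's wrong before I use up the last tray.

My best bets are sampling and delivery, since tight triplicates put the variation before the plate. MYB21 is already high in older buds and opening flowers, so whole clusters can mask or mimic induction. Sprayed JA also restores fertility less reliably than methyl jasmonate, probably because it enters closed buds poorly, so induction could be patchy too. My harvest window and two sowings add more noise. The stock is less likely, but I'll replace it.

First I'll run JAZ10 on the existing cDNA. Induction in all four points to bud stage, though it won't prove JA reached the anthers, while induction in just one points to delivery or timing. I'll also check whether the outlier tracks with sowing or reference Cq.

Then I'll pilot a few plants, dipping in fresh JA or methyl jasmonate (housed separately) with 0.05% Tween 20 and freezing only stage 12 buds at exactly four hours, with matched mocks. If methyl jasmonate is more consistent, I'll use it for the tray.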